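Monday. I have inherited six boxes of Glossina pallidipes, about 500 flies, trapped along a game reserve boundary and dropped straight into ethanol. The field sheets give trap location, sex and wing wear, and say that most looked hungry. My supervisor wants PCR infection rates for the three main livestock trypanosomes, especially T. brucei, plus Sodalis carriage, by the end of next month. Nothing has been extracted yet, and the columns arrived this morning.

If I rushed ahead and ground up whole flies, my infection rates would include old dinners. Swallowed trypanosome DNA reportedly lingers in abdomens for up to eight days, so looking hungry guarantees nothing. Heads apparently clear within 24 hours.

How much could that matter? Residue positivity is roughly the infected fraction of meals times the detection window, divided by the feeding interval. Guessing 3% and three days, I get up to 8% for abdomens and 1% for heads.

So I will cut off each head with its proboscis, changing blades between flies, then freeze, crush, column-purify and elute in 60 µL. Each extract gets ITS1 and Sodalis haemolysin PCRs, with a tsetse PCR for negatives.

Am I throwing away T. brucei? Heads include foregut and salivary ducts, and can run to several percent positive although gland dissection usually gives under 1%. T. vivax, T. congolense and Sodalis show up there too.

The clearance evidence is thin, so I will keep the bodies and compare some abdomens. My report must say that heads miss midgut-only infections, can reflect yesterday's meal and cannot establish transmissibility.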